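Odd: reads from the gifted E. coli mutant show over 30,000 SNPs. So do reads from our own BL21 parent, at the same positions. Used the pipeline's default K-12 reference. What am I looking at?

You're looking at the normal differences between E. coli B and K-12. BL21 is a B strain, and the two lineages differ by roughly 1% across their shared sequence, so tens of thousands of SNPs are expected. Finding them at the same positions in both samples supports the mutant having a BL21 background.

Rerun both sets of reads against a BL21 reference from NCBI, choosing BL21(DE3) if your strain carries that prophage, and add any plasmid or cassette sequences. I'd use breseq with the annotated GenBank file, because it detects insertion sequence movements and larger deletions as well as SNPs. Snippy is quicker if you only need substitutions and small indels. Then remove the calls shared with your parent, which should leave the intended mutation and perhaps a handful to a few dozen others.

Subtracting the two existing variant lists is fine for a first look, but it will miss changes in genes that K-12 lacks and give noisy calls in divergent regions.

Since the mutant was a gift, some remaining differences may simply separate the donor's BL21 stock from yours. If an unexpected one matters, ask for their parent and check that site by PCR and Sanger sequencing. Should thousands of shared calls survive remapping, assemble the reads and find the closest genome to check the strain's identity.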